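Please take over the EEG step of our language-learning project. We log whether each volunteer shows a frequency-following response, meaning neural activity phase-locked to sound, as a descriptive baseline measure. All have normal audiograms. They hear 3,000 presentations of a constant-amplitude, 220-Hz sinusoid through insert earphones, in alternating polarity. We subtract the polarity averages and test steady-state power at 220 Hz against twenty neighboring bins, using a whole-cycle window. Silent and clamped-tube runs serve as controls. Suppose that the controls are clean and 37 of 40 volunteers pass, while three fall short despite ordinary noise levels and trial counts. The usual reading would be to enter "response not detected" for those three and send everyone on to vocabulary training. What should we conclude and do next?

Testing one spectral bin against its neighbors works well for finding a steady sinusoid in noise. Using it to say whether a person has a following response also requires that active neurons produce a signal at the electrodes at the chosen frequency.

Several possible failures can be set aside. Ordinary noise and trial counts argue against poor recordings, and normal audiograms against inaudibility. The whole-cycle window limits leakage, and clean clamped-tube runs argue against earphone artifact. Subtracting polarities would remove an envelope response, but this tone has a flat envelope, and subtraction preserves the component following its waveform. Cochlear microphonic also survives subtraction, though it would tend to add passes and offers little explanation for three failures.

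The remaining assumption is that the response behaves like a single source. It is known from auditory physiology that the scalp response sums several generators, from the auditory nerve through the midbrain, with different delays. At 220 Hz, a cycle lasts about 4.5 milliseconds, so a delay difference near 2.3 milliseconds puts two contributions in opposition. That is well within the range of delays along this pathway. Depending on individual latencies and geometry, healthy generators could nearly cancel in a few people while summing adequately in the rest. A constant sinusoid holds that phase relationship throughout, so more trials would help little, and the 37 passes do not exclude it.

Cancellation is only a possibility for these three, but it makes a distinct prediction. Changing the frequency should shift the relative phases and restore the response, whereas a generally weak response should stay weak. Does the log need that distinction, though? It records whether a response to this particular sound was detected under a common procedure. A peak evoked by a different tone would be a different measurement, taken in only three people, and it would leave their entries for this one unchanged.

What would matter is a response to the present sound that the analysis had overlooked. A modulated tone contains additional frequencies on either side of its carrier, and neurons could follow those. This tone has constant amplitude, so its steady state contains only 220 Hz. The test already looks where the response is expected, with 3,000 presentations and ordinary noise.

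Whether the three have partly cancelling generators or simply small responses therefore remains unknown, and can be left so. Both are compatible with normal hearing, and a few shortfalls among forty are unsurprising for a threshold test on a small signal. The measure is descriptive and decides nothing about who is trained.

The usual reading stands. The log should show a response detected for 37 volunteers and "response not detected" for the other three, with no implication of impairment or absent phase locking. All forty should go straight on to vocabulary training.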